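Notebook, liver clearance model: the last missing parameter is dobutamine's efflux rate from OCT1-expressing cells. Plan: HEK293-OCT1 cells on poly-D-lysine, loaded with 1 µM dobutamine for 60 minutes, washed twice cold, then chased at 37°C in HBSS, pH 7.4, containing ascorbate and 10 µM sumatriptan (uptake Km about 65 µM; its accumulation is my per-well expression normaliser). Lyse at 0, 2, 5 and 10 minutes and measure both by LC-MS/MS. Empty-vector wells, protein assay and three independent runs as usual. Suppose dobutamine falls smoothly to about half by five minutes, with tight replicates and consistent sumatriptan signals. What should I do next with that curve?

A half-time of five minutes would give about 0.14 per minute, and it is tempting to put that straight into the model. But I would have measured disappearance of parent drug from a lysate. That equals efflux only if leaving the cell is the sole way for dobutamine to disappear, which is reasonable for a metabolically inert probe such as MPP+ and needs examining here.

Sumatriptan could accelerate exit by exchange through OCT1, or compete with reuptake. It could also hinder exit, so I have to ask whether any well shows dobutamine leaving OCT1 cells without it. None does. Being well below the uptake Km limits occupancy outside, but the cells concentrate sumatriptan, and I know nothing about its affinity from within. A bias shared by every well would still give tight replicates.

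Which effect wins is something only experimental work on these compounds can reveal. That work is sparse, but 10 µM sumatriptan tends to inhibit dobutamine efflux, leaving about twice as much in the cells, with most of the gap opening in the first two minutes. So 0.14 per minute may be much too slow.

I will take the rate from a new chase in sumatriptan-free buffer, run beside the original condition and sampled from 30 seconds onward, with protein as the normaliser. Measuring parent drug in the buffer too will show whether disappearance really is export.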